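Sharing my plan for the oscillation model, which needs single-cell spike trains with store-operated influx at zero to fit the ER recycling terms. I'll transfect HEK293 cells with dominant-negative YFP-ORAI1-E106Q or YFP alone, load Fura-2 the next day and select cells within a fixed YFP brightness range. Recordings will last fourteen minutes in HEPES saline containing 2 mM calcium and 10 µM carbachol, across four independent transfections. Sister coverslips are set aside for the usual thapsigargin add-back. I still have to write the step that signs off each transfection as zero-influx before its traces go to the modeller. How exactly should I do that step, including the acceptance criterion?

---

The obvious sign-off is a flat thapsigargin add-back, so I need to decide whether that means zero influx during spiking. E106Q poisons channels containing native ORAI subunits, which makes escape through ORAI2 or ORAI3 a modest concern, and the YFP window limits variation in expression. Neither guarantees that every channel is dead.

How much surviving current would matter? Probably very little. Oscillating cells only need to replace the calcium extruded with each spike, and SERCA can capture entering calcium with hardly any rise in the bulk cytosol. During add-back, plasma membrane pumps can likewise mask a trickle. A transfection could therefore look blocked while influx still sustains its trains, and the modeller would misattribute that to ER recycling. I think this is a substantial risk.

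The test should then be the carbachol response itself. Without entry, I expect a few spikes followed by rundown. Calcium-free saline is a possible reference, but it also changes the gradient across the membrane. I prefer 5 µM gadolinium in the same 2 mM calcium saline, free of phosphate and bicarbonate, which blocks ORAI while sparing extrusion.

For each transfection, I would record fourteen-minute carbachol responses from E106Q sisters with and without gadolinium, using the same YFP window and aiming for fifty responders each. YFP-only cells must keep oscillating without gadolinium and run down with it. I would accept the transfection only if the 90 percent confidence interval for the difference between the E106Q groups lies within one spike per cell overall, and no more than 5 percent of untreated E106Q responders spike in the last five minutes. Those margins are my judgement and should be fixed beforehand.

The add-back stays as a preliminary screen, but this rundown comparison decides, passing or rejecting whole transfections as having no functionally detectable influx.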